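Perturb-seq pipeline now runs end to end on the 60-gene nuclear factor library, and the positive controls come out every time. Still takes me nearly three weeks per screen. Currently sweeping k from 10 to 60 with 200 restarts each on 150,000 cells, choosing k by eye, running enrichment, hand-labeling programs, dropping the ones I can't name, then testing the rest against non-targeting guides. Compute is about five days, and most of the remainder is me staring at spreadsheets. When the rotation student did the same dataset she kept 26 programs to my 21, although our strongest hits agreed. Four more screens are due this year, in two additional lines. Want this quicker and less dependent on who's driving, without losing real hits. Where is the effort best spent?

Put the effort into removing the hand-labeling step: test every program first, and name only those with hits. That step takes most of your time and probably explains much of the 21 versus 26. It can also lose real biology, since nuclear factors often regulate genes that match no annotated pathway.

Aggregate usages by guide and replicate, compare each target with a null built from non-targeting guides at matched cell numbers, and control the FDR at 5% across all target and program pairs. Require at least two guides to agree. Have the pipeline flag programs that track depth, lane or doublet score, and produce a page per hit with top genes, enrichment and guide effects. Unnamed programs keep a number and stay in, even if their genes barely correlate. For a chromatin regulator, such a hit may reflect cells becoming more variable, so before calling it a state, check whether its high-usage cells resemble each other, using coherent programs and factors fitted to shuffled data as benchmarks.

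Next, stop repeating the full sweep. Try k in steps of ten with 20 restarts on 30,000 to 50,000 cells balanced across guides, then run the full data once with 100 restarts in parallel. Choose k by a written rule, such as the largest value above a stability threshold calibrated on your finished screen. Err slightly high, because split programs are easier to deal with than merged ones. That should bring compute down to around a day.

For further screens in the same line, you can freeze the programs and fit only the usages, which is faster still and makes results directly comparable. Factorize each new line afresh once, since a fixed reference can't discover responses it doesn't contain. In every screen, run pseudobulk differential expression per target as a safety net for effects too narrow to form a program.

Before switching, have both of you run the new procedure independently on the old dataset. It should recover the positive controls and your shared hits, and any disagreement shows you a decision that still needs a rule. Look first at the programs she kept and you dropped, as you may already have extra hits there.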